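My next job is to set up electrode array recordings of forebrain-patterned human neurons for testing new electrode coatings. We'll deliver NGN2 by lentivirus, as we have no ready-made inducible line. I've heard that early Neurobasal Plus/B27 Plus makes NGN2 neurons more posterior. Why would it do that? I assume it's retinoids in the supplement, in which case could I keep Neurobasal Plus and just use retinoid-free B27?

I need to separate the effect from my explanation of it. In inducible NGN2 lines, replating directly into Plus strongly raises HOXA1 and reduces TBR1 mRNA despite forebrain patterning. The neurons remain active, so a good signal through our coatings would say nothing about their region.

Retinoids are only a suspect. Something else in the supplement, or in the base medium, could be responsible, which means that swapping the B27 alone might leave the cause in the dish. What does work in those lines is withholding both products for a week, which blocks most of the shift. The likely explanation is that older neurons no longer respond to regional cues.

The effect hasn't been established with viral NGN2, but the protocols are close and the precaution costs me little more than a bottle of medium. I'll keep the forebrain patterning, since no choice of medium replaces it. Then I'll replate onto every coating in standard Neurobasal with retinoid-free B27 and change to the two Plus products after seven days.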